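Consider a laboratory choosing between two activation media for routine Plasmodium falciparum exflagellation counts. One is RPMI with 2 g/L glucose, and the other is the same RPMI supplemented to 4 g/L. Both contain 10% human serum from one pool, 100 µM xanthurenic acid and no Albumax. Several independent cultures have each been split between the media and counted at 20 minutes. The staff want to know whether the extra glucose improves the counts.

Serum glucose matters when an experiment is meant to deprive cells of sugar. A 10% supplement brings about 500 µM, which exceeds the roughly 300 µM that saturates exflagellation. Deprivation experiments therefore use about 0.1% serum, retaining that trace because complete omission makes even fed cells unreliable.

Here the lower concentration is already 2 g/L, or 11.1 mM. Neither medium is intended to lack glucose, and serum makes the same small contribution to each. The customary 10% is appropriate, and the existing counts can be analysed in the ordinary way.

Express centres relative to cell density, and average the fields within each preparation. For each culture, divide the value in richer medium by the value in standard medium. Calculate the mean log ratio and its confidence interval, treating cultures as the replicates, and convert back to a fold change.

Little benefit is expected, since both media lie far above saturation. Unless the interval indicates a worthwhile improvement, the laboratory should keep the standard recipe.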